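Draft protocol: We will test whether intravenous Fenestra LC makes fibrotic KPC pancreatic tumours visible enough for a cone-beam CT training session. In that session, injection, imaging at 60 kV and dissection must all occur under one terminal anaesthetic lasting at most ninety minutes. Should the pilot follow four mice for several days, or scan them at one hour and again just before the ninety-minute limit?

Comments: The shorter pilot judges a slowly supplied tissue soon after dosing, which can confuse delay with inability. Indeed, this liver agent mainly shows vessels at one hour, but makes KPC tumours patchily bright by 24 hours and persists at six days.

That misleads only if the conclusion extends beyond the period observed. Your session ends at ninety minutes, so next-day enhancement, however strong, cannot change the decision. The shorter pilot answers your question, although the answer may well be no.

1. Locate each tumour by ultrasound.
2. Anaesthetise the mouse and inject the supplier's dose.
3. Scan at one hour and just before the limit, then dissect to confirm the tumour's position.
4. Record whether it was visible within the session, and accept or reject the agent for that use.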